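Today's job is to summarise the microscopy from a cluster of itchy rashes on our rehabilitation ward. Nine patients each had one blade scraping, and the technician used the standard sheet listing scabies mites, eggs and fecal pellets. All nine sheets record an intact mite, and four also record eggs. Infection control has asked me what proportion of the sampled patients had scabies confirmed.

I should report nine out of nine confirmed, straight from the sheets. A checklist like this can undercount when a slide holds only cut mite parts or hatched shells and the reader calls it negative. Any such missed cases would be among the negative slides, and I have none, since every patient's sample contained a whole mite. Finding fragments could not change anyone's result, so there is nothing to reread. I will tell infection control that microscopy confirmed scabies in 100% of the patients sampled.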